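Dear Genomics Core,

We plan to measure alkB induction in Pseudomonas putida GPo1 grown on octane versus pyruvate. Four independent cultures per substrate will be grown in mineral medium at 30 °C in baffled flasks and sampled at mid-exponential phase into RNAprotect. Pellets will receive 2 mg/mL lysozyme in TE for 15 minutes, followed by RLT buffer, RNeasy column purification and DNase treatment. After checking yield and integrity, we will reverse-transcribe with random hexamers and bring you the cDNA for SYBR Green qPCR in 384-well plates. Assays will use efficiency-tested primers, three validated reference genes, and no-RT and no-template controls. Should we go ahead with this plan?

Following your samples from flask to plate, I start with what octane does besides feeding the cells. It stresses membranes and changes growth rate, which could shift reference transcripts, but you have three validated references and sample at the same growth phase. It also supports polyhydroxyalkanoate storage in GPo1. Those granules, or carried-over octane, might hinder extraction, but most solvent leaves with the supernatant, and your yield and integrity checks would reveal serious trouble.

Fifteen minutes in lysozyme and TE could provoke a stress response in living cells, but RNAprotect has already halted transcription. The EDTA helps open the outer membrane and washes away before the enzymatic steps that need magnesium. Residual OCT plasmid could supply alkB template, which DNase and the no-RT controls cover. Random hexamers also copy ribosomal RNA, but do so in both arms.

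Octane also evaporates readily at 30 °C, especially from shaken baffled flasks, and closures that admit oxygen let its vapour pass. This strain can grow on octane supplied entirely as vapour, and its regulator AlkS needs far less for induction than the cells need for growth. Pyruvate cultures in the same enclosed shaker could therefore switch on alkB, raising your baseline and shrinking the apparent induction. That would be real transcript, so none of your qPCR controls would flag it. Your letter does not say whether the two arms share an incubator.

I would go ahead with one precaution: keep the pyruvate cultures, including their precultures, away from octane vapour, in a separate incubator matched for temperature and shaking. I am fairly sure shared air would risk understating induction, although the extent depends on ventilation. I see no reason to change the extraction or qPCR.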